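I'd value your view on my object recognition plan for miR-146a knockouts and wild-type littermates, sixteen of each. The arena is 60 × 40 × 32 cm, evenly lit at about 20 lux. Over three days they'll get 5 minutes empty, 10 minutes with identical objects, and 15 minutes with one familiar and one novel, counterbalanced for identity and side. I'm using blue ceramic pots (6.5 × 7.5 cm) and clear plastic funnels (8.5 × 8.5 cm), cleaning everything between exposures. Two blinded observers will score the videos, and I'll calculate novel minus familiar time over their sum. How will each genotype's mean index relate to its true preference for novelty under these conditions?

My first thought is that a ceramic pot and a clear funnel differ in texture, visibility and climbability, so mice could favour one regardless of novelty. They could also favour a side. Counterbalancing within each genotype makes such a preference help half the mice and hinder the rest, even if the genotypes have different tastes.

Does that really cancel in a ratio? It doesn't quite, because the index is bounded. If I assume a true index of 0.30 and let object appeal multiply exploration time, a 60:40 object bias gives subgroup means of about 0.47 and 0.11, averaging 0.29. Even a two-to-one bias leaves about 0.27. Halving the index would take roughly a six-to-one bias, which seems unlikely for cleaned objects of similar size under dim, even light. Mice can also inspect the clear funnel with their noses and whiskers.

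I also consider that novelty fades during a 15-minute test, so the full-session index may be lower than one from the opening minutes. But exploration usually declines too, giving the later minutes less weight, and the index still describes preference over the period chosen.

I expect each genotype's mean index to be a close estimate of its true novelty preference under these conditions, near zero if it has none and positive if it favours novelty. With four mice per genotype in each object and side combination, spontaneous preferences should mainly add scatter, with only slight shrinkage toward zero. I would run it as planned.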